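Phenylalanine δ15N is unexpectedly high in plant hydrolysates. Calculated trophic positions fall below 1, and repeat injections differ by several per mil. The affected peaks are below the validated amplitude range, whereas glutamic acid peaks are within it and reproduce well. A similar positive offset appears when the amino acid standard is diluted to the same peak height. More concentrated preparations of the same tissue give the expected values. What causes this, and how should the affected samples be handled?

The cause is an amount-dependent bias at low signal. Small Phe peaks are disproportionately affected by background subtraction and system nonlinearity, as the diluted standard demonstrates. Overestimated Phe then lowers the calculated trophic position by about 0.13 per 1‰.

Reject the affected Phe values and their trophic positions. Concentrate the derivatives gently, or derivatise more hydrolysate, to bring Phe well within range, then rerun in triplicate with standards of matching height. If Glu overloads, measure it in a separate, more dilute injection.

If material is insufficient, correct the values only if a standard dilution series from the same run gives a reproducible curve, and propagate its uncertainty. With scatter of several per mil, reporting Phe as below the validated range is more defensible. The Glu values remain usable.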